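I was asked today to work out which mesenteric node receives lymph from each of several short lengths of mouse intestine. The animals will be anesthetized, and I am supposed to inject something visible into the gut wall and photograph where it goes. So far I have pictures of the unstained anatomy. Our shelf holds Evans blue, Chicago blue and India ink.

I need to order black Chinese calligraphy ink, preferably AMI. A 10 µl subserosal injection stays put yet marks the node within seconds. Either blue at 2% would spread too far for me to pair segment with node. India ink looks like the same thing, but it deposits without visibly draining, as graphite does. Since that distinction rests on qualitative observations of single brands, I will test my bottle in the ileum. I want a compact spot and a dark vessel and node within a minute. If good pockets drain nowhere, I will switch inks.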